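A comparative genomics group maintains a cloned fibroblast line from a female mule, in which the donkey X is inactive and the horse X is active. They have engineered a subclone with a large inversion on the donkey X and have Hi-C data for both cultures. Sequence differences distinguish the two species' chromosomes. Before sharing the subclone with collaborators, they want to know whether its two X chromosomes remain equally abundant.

Question 1. Which read pairs should they count, and why?

They should count only trans pairs, which join different chromosomes, leaving out those that join the two Xs. Cis pairs, which lie within a chromosome, can overrepresent the inactive X enough to mimic an extra copy in a minority of cells.

Question 2. Could they use every pair and divide the subclone's ratio by the original line's?

That works only if both cultures share the same bias. An inversion that alters folding may increase it, and the remainder would look like a chromosome gain.

Question 3. How should they calculate and check the estimate?

Using deduplicated trans pairs with mapping quality of at least 30 at both ends, they assign each end by its own variants. They compute (donkey X / horse X) / (donkey autosomes / horse autosomes), omitting clearly imbalanced autosomes. A value within the autosomal scatter around 1 supports equal abundance. Because the approach rests on limited mouse evidence, they should verify it with genomic DNA allele ratios.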